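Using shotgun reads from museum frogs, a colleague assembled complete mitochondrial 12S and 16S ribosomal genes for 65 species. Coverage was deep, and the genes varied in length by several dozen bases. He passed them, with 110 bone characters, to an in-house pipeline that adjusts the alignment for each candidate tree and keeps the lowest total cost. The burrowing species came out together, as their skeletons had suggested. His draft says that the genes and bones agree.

The claim of agreement is premature. Like POY, this pipeline selects homologies while selecting the tree, so it can shuffle bases toward the grouping the bones favor, even with uniform costs. Deep coverage makes the bases reliable without establishing which ones correspond.

The essential change is to restrict that freedom. Align both genes to mitochondrial rRNA structure models, checking stems for paired substitutions that preserve pairing. Freeze all confidently aligned columns, including their gaps, which will usually secure most sites. Allow realignment only within separate fragments for uncertain loops, variable stems, and slipped pairings. Never let different helices or alternative structures share a fragment. Count the presence or absence of a helix once, and leave out nucleotides of new helices that have no equivalent elsewhere.

Now repeat the combined search, and also analyze the frozen columns, the complete molecular data, and the bones separately. Distrust the burrowing clade if it displaces strong molecular groups while the alignment changes with the addition of bones. Inspect the structural alignment carefully too, because any errors in it are now locked in.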